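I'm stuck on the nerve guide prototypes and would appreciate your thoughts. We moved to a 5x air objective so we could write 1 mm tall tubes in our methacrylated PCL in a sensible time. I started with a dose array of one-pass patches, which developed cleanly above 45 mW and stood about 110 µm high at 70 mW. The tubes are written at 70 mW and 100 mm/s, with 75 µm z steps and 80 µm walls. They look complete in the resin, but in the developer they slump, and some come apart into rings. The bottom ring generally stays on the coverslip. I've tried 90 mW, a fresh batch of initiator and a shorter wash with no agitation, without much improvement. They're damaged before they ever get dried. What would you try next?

I'd cut the z step to about 20 µm in the resin, because separation into rings suggests the layers are barely joined. With an air objective, the focus moves roughly 1.5 times as far in the resin as the stage does. Unless your software corrects for that, your 75 µm step is really about 110 µm, leaving no overlap. Even with correction, you may be joining only the weakly cured ends of the voxels, which are visible in resin but give way in solvent. At low magnification, the usable step can be several times smaller than a single patch's height, and more power tends to add height without fixing the joints. The bottom ring survives because the glass holds it.

The limit depends on your resin and optics, so write a row of 300 µm tall tubes at 70 mW and 100 mm/s, with programmed steps of 5, 10, 15, 20, 30, 40, 50 and 75 µm. Develop them together and inspect them from the side while wet. Choose the largest step that reliably gives a continuous wall near design height, since very fine steps can overcure, then try the full height. If the focus shift is uncorrected, divide your programmed height by the resin's index too, or the tubes will come out too tall. A 20 µm step means nearly four times as many layers for the same travel, but you may recover some time by scanning faster, at 90 mW if needed.

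If short tubes survive and tall ones fail far from the objective, the focus is probably degrading with depth. Write single layers between supports at several heights to check, then ramp the power with depth to compensate.

If the rings disappear but the walls still slump at every height, even with the finest steps, the network is probably too soft and is swelling in the developer. Halve the hatch spacing or use two passes, and try a milder solvent that still dissolves the uncured PCL. UV curing in clean solvent helps with later handling, but wait until the lumen is clear.

Should that fail, ask for a more highly methacrylated or lower molecular weight PCL, which will crosslink more tightly, or use a 10x for better confined curing at the cost of time.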